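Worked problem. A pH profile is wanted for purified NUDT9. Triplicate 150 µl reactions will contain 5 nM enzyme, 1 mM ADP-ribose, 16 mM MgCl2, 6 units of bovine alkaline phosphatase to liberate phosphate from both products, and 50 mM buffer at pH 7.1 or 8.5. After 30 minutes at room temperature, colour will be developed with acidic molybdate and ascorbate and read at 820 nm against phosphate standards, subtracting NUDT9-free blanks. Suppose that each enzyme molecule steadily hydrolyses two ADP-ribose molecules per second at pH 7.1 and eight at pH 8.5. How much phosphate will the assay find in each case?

I start with turnover. In 1,800 seconds, 5 nM enzyme hydrolyses 18 µM ADP-ribose at two per second and 72 µM at eight, using at most about 7% of the substrate. Each cleavage gives AMP and ribose 5-phosphate, so the phosphatase should release two phosphates.

My main question is whether alkaline phosphatase keeps up at pH 7.1, well below its optimum, since a lag would exaggerate the pH effect. It needs to release only 0.18 nmol per minute, against a nominal capacity of 6,000. Even at roughly 1% of that capacity, it has a several-hundredfold reserve, enough to accommodate low product concentrations and some phosphate inhibition.

I also wonder about phosphate released from the remaining ADP-ribose by phosphatase side activity or during acidic colour development. ADP-ribose has no terminal phosphate, so this should be limited. The NUDT9-free blanks at each pH contain nearly the same amount of substrate and will subtract almost all of it.

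I therefore expect about 36 µM phosphate, or 5.4 nmol per reaction, at pH 7.1, and 144 µM, or 21.6 nmol, at pH 8.5. The assay should report the true fourfold difference.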